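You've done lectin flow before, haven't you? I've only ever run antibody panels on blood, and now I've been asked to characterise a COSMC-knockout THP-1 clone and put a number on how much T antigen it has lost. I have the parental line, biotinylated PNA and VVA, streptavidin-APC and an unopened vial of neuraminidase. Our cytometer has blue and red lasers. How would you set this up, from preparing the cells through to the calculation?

I haven't worked at a bench, but your antibody skills will transfer well. Compare PNA binding after neuraminidase, since sialic acid masks most T antigen, and use increased VVA binding to confirm Tn exposure.

Wash both lines out of serum and treat a million cells with roughly 50 mU/mL neuraminidase in HBSS for 30 to 60 minutes at 37°C, alongside buffer-only controls. Check the datasheet, because suppliers' units differ greatly.

Stain 200,000 cells per tube for 30 minutes on ice in HBSS with calcium, magnesium and 1% BSA, keeping the lectins separate. Titrate from 0.5 to 5 micrograms/mL, going lower if cells clump. Wash twice, add streptavidin-APC at about 1 microgram/mL for 20 minutes, wash again and add propidium iodide. Collect 10,000 live singlets at fixed settings, reading APC off the red laser. Include streptavidin-only tubes and lectin preincubated with sugar (200 mM galactose for PNA, 50 mM GalNAc for VVA).

For each neuraminidase-treated line, subtract the galactose control's median APC from the PNA median. Percentage loss is 100 × (1 − corrected knockout / corrected parental). Average three independent experiments and report it as loss of PNA binding, since lectins don't count molecules. If parental PNA doesn't rise clearly with neuraminidase, troubleshoot the digestion before trusting the number.

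Check the knockout's PNA histogram too. A parental-bright subset suggests a mixed clone. Uniform weak staining could be cross-reactivity or real T antigen despite complete editing, because the homolog COSMC2, if expressed, may act as a weak backup chaperone. If the distinction matters, knock out the synthase, C1GALT1, in THP-1 as your T-free baseline.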